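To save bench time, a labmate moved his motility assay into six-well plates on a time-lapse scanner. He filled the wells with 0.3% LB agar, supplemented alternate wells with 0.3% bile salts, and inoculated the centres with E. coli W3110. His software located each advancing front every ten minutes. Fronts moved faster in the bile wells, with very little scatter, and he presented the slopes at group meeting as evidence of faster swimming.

He should measure swimming directly in liquid before making that claim. That means growing and filming cells in broth with or without bile, counting the share that move, and dividing each path length by elapsed time. His scanner measures passage through a gel, and bile salts can weaken 0.3% agar even at 0.1%. Precise slopes would carry that bias in every replicate.

To make the scans interpretable, he should prepare both media at 0.30, 0.35, 0.40 and 0.45% agar. In spare sterile wells at scanning temperature, he can gauge firmness from the depth identical beads reach in a set time. This local check matters because the softening has only been described qualitatively. If front speed plotted against firmness gives one curve for both media, the gel could explain his finding.

A further run should use only bile-free wells, inoculated immediately with gently washed mid-log cells grown with or without bile. The earliest frames matter most, and matching slopes would not exclude an effect that disappears after washing.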